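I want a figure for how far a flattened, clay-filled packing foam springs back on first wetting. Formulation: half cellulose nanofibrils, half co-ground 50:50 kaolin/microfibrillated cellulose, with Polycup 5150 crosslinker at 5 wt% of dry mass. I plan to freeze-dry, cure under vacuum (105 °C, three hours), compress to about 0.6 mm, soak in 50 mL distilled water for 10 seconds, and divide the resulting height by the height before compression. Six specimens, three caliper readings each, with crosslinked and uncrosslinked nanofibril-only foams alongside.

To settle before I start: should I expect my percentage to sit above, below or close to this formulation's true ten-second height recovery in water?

Recovery comes from water swelling the cellulose and letting the folded, crosslinked pore walls reopen. Could kaolin wash out and lower the reading? It makes up about a quarter of the dry mass, but it is entangled in fibrils and held by a cured cationic resin, and ten seconds gives it little time to escape. Shedding a little surface clay would barely change a height set by the cellulose network. Pieces would have to break away to shorten the specimen, which is unlikely after crosslinking. Six specimens with three readings each should average out most caliper scatter. Expect the percentage to sit close to the true ten-second height recovery.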